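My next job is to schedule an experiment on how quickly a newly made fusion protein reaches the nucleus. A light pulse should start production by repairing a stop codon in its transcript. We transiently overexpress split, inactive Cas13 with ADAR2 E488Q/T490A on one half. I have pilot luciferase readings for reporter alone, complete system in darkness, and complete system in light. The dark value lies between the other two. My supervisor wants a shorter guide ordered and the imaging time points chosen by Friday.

Protein made before the pulse would spoil my time zero. A shorter guide probably won't prevent that, because overexpressed hyperactive deaminase can repair stop codons unguided, and E488Q/T490A raises both leak and induced editing.

I will measure reporter plus deaminase half without guide (A), alongside reporter alone (R) and the complete dark system (D). If normalized (A−R)/(D−R) is large, I will compare wild-type and hyperactive variants at matched expression, choosing the best light/dark ratio with enough editing. Transcripts may differ, so I will check our fusion in darkness before fixing time points.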